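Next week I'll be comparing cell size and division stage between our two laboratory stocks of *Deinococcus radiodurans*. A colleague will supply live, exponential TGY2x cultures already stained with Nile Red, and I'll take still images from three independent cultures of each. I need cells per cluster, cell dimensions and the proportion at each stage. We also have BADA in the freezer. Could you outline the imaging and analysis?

You can use the samples just as they come. Miscounting is a risk when live, exponential *D. radiodurans* is outlined only by a 30-minute BADA pulse, which can leave septa dark and make sisters look like one cell. Your cells will carry Nile Red, which shows both outlines and septa. That covers all three of your measurements.

1. Mount each sample promptly on an agarose pad made with medium. Keep culture density and the delay before imaging similar for both stocks.
2. Choose an exposure that shows septa clearly without saturating the outlines, and use it throughout. Nile Red can be somewhat noisy, so focus carefully and take a short z-stack where clusters are tilted.
3. Select fields by a fixed pattern, and hide the stock names before scoring. Exclude out-of-focus clusters and those cut by the image edge under the same rules for every sample.
4. Count the cells in each cluster. Treat a complete septum as a boundary between two cells and a partial one as belonging to a single dividing cell.
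5. Fit an ellipse to each cell's membrane outline. Record its long and short axes using the microscope's pixel calibration.
6. Assign stages from shape and septal progress, with the categories defined in advance. For example, distinguish no new septum, early ingrowth and nearly closed septum.
7. Summarize each culture separately, then compare the stocks with cultures as your replicates. Compare sizes within stages too, since a stock with more cells late in the cycle may look larger overall.

These images describe cell shape and division state. They won't tell you where wall is being synthesized, which your comparison doesn't require. Leave the BADA in the freezer and proceed with the one dye.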